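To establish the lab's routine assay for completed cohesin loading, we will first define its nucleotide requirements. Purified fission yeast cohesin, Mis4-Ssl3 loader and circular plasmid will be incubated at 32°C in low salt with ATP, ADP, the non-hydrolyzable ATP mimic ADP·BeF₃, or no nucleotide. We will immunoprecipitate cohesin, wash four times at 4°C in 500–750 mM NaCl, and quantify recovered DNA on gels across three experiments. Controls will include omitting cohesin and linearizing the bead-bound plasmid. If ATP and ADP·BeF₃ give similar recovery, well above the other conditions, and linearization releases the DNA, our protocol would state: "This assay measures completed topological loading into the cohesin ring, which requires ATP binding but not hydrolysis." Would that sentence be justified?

The sentence makes two claims, that the recovered DNA represents completed loading and that reaching this state needs no hydrolysis. Both depend on what can survive the washes.

Omitting cohesin tests for DNA sticking to beads, while 500–750 mM NaCl should remove ordinary electrostatic binding. Release on linearization then indicates that the plasmid was held within a closed protein boundary. Low recovery with ADP would also argue against contaminating ATP driving the ADP·BeF₃ reaction, given the same ADP stock.

What remains is whether both nucleotides produce the same enclosure. ATP binding engages the SMC heads, and the loader clamps DNA against them as an intermediate in loading. With ATP, hydrolysis lets the heads separate and the reaction proceed. ADP·BeF₃ can instead hold them together, and may stay trapped through cold washes even if salt removes the loader. A plasmid enclosed by engaged heads and neighboring subunits could therefore resist salt, yet slide out once cut. An arrested intermediate would pass every proposed control, and similar recovery would show only that similar amounts of DNA were captured.

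Distinguishing these states requires asking whether DNA stays after the heads disengage. That would mean chasing both products at 32°C in high salt with EDTA and no nucleotide. Selective loss from the ADP·BeF₃ sample would indicate an intermediate, whereas persistence would support completed loading only if analog release or head separation were confirmed.

The sentence is therefore not justified by the proposed result. The routine assay should use ATP, and the protocol should read: "This assay measures salt-resistant, linearization-sensitive DNA capture by cohesin. ADP·BeF₃ also supports capture, but whether completed loading requires hydrolysis has not been established."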